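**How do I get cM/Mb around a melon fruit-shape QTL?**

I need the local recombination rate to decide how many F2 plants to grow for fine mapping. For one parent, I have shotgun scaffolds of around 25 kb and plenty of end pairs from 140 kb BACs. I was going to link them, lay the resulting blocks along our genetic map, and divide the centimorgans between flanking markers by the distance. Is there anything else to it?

Your denominator could be badly inflated, making recombination look too low. Those BACs leap over several scaffolds, creating overlapping chains that you would then lay end to end.

First download a close, collinear melon cultivar's independent assembly. An unfinished one works. Find unique alignment anchors, and join your scaffolds where they sit side by side on one piece, requiring two supports per join. Copy no bases. Then add BACs, confirm marker order and total span, and calculate cM/Mb. Treat it as approximate, since borrowed gap sizes reflect the other cultivar.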